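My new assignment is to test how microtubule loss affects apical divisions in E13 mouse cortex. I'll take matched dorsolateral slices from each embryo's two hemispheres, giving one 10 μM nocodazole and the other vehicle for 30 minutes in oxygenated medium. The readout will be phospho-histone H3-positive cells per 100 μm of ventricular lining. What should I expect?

Differences in developmental stage would be the usual worry, but each embryo supplies its own control. What bothers me is that my unit of comparison gets treated too. If a benchmark shifts, whatever I hold against it seems to shift the opposite way. Mutant B cells can look more proliferative than they really are because they slow the normal competitors used to judge them.

My benchmark is the lining. As nocodazole thins the wall, that surface can grow 1.2–1.3 times longer. I could therefore see about 20% fewer mitoses per length and wrongly blame stalled nuclei.

Other groups' results are inconsistent, so I can't borrow that number. I'll image each slice before and after incubation, trace between the same apical landmarks, and divide the drug's length ratio by the vehicle's. Then I'll multiply treated density by this value and interpret only what is left, which may be very little.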